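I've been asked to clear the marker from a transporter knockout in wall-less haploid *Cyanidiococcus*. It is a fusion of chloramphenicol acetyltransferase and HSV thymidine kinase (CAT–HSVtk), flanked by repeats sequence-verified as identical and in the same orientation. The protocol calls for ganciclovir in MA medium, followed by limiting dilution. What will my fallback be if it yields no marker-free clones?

Faulty repeats would be the obvious suspect, but the sequencing rules out mismatches and inversion.

What I'd be taking on trust is that the standard poison is poisonous in this host. That can change from one genus to its neighbour, and when carriers go on dividing, I could dilute out plate after plate without meeting a recombinant.

For ganciclovir, that is just what to expect here. It serves in *Galdieria*, yet gives only mild inhibition in CAT–HSVtk *Cyanidiococcus*. I can't supply a mechanism, as none is established. An empty screen would have me blaming recombination unfairly.

So my fallback, 5-fluoro-2′-deoxyuridine, should really go first. I'll use 5, 10 and 20 µg/mL, expecting 10 to suit, with no chloramphenicol and with drug-free controls, on both the knockout and wild type. At one week I want most knockout cells dead and wild type alive. I'll label those flasks so nobody discards them before regrowth at about three weeks. Then I'll clone, confirm excision by PCR, and retest chloramphenicol sensitivity.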